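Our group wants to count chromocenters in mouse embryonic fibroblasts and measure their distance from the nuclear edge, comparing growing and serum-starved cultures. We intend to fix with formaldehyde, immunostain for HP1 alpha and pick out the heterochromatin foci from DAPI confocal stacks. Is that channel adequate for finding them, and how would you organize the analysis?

DAPI is the right choice for finding these foci. It does mislead in the new macronuclei of Tetrahymena at 14–16 hours of mating, where bodies carrying the HP1-like protein Pdd1p appear dim despite containing DNA, and an anti-DNA antibody is used to reveal it. You are working with mouse chromocenters, however. Their compact, AT-rich satellite DNA is well established to be DAPI-bright, so you need no additional DNA label.

Fix and stain both cultures together, and acquire stacks spanning the full nuclear depth with identical settings and no saturated pixels. Exclude mitotic cells. Segment each nucleus first, then detect the bright foci inside it using one thresholding rule for both conditions. Look over some of the masks to see that neighboring foci are separated sensibly.

For each nucleus, record the number of chromocenters and the shortest three-dimensional distance from each center to the nuclear boundary. Summarize the results by independent culture. Keep HP1 alpha as a companion marker, and build your masks from DAPI as planned.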